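Whatever sits in a reactive mixture goes on changing until something stops it. I met this twice in today's reading.

Semen stripped from Senegalese sole nearly always contains urine, and a few minutes undiluted costs the sperm motility, probably because urine activates them early. The answer is to draw it straight into a syringe already holding storage solution.

HIV envelope proteins that keep well in buffer can lose all detectable antibody binding within days at body temperature in carbomer-lecithin adjuvant, a vaccine additive. Nobody knows why, so the two cases share only a pattern: a late reading understates what was once there.

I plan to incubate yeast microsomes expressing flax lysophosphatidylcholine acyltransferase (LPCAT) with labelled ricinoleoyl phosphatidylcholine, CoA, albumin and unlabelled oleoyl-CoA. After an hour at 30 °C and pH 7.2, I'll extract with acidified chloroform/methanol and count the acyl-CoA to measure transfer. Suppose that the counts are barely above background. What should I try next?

My product, too, waits in active surroundings, where it could vanish as quickly as it forms. Acyl-CoA corresponds to the sperm or the vaccine protein, and the microsomes to the urine or adjuvant. Low counts might make me discard a perfectly good enzyme. I can't protect the product by stopping everything at the outset, since the incubation is what makes it, but I can follow its label.

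Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter well. Nearly all released ricinoleate becomes free acid, despite the unlabelled trap. So next I'll keep the chloroform phase, isolate its free acid by thin-layer chromatography, and add those counts to the acyl-CoA in the aqueous phase and precipitated albumin, subtracting an empty-vector control. I'll also run tubes with the CoA scavenger DTNB in excess over free thiols. It should leave only traces of both products if release goes through CoA and not through a phospholipase.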